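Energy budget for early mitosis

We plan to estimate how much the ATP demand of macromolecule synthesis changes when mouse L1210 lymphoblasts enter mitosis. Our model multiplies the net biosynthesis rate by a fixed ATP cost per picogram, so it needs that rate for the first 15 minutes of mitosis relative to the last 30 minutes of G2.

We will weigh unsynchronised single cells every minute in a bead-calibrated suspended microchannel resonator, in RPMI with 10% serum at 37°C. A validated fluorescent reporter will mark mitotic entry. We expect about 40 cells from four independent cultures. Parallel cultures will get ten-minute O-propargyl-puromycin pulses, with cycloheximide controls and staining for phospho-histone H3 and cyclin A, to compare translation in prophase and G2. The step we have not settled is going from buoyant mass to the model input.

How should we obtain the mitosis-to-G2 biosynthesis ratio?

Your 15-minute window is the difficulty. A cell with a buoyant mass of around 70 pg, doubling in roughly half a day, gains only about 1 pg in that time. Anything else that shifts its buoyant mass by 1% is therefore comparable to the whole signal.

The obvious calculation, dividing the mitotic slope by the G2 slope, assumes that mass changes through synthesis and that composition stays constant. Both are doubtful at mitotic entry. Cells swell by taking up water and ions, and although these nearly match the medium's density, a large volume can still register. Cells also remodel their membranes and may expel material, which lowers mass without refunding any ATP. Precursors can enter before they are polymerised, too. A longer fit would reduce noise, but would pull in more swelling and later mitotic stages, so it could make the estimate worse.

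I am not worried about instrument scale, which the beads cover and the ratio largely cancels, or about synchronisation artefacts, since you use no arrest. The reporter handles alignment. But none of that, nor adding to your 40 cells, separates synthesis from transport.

What would separate them is blocking the transport while leaving synthesis running. Swelling is the part to target, since it starts just as your window opens and its solutes could pass for growth. Export and precursor pools remain stated limits of any net mass estimate. Labelling alone cannot stand in for that estimate, because it omits RNA and lipid, and a rise in translation would not show that the extra mass was macromolecular.

I would split the resonator runs between vehicle and EIPA, which inhibits the sodium and proton exchange that helps drive swelling, keeping it present from before mitotic entry. Fit your two windows, divide each slope by its mean mass, and calculate a ratio for every cell. Feed the mean from the inhibited cells into the model. The difference from vehicle shows how much swelling would have distorted it.

Two things must hold for that reading. Volume or density measurements should show that swelling is suppressed at a dose that spares G2 growth, and your puromycin pulses should show the same translation with and without the drug.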